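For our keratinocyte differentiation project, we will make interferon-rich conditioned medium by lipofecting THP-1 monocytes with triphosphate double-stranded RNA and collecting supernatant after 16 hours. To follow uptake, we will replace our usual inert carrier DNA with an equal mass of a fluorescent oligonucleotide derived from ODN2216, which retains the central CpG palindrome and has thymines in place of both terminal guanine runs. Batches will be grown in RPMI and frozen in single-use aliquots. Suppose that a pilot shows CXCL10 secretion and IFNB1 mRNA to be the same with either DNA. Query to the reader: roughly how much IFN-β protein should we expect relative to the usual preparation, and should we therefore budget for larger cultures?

The interferon in this preparation comes from RIG-I recognising the triphosphate RNA, so we need to ask whether the new DNA adds a signal or interferes somewhere along that route. Its CpG palindrome makes TLR9 the obvious candidate, but THP-1 cells respond weakly through that receptor, and the strong interferon induction by ODN2216 depends on its guanine runs assembling into larger structures. We have removed those. The palindrome can still pair with itself, but such a short duplex with thymine tails should be a poor cGAS ligand.

Delivery could also change, since a short, labelled oligonucleotide may pack into lipid complexes differently from our usual carrier. Equal mass keeps the charge ratio roughly constant, though, and any substantial loss of RNA delivery should have lowered IFNB1 mRNA. The pilot argues against that, and equally against much extra stimulation.

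That leaves the step from message to secreted protein. CXCL10 is an imperfect stand-in for interferon, because IRF3 can induce it directly and its response can saturate. Still, unchanged secretion makes a general translation block, a secretory defect or substantial cell death unlikely. We would need an effect that spares both CXCL10 protein and IFNB1 message while selectively removing IFN-β. Guanine quadruplexes bind many proteins and might have given us pause, but this sequence cannot form them, and we have no good reason to assign such an effect to what remains. Both preparations also share the same medium, collection time and single thaw, so handling should not separate their yields.

We should expect roughly the same amount of IFN-β protein as in the usual preparation, within normal batch variation, and keep the cultures at their present size. This is an inference from indirect readouts, but we can be fairly confident in it.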